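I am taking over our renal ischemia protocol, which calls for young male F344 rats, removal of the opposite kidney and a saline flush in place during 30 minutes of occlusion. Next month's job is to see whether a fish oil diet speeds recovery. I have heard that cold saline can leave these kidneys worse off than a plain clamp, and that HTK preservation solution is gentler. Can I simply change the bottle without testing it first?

I can make histidine-tryptophan-ketoglutarate (HTK) at 4 °C my default now, but I should build a check into the first run, because results differ between labs.

Our rats and surgery match the setting where the effect is known. Clamped kidneys are recovering by about day 3, whereas saline-flushed ones stay injured through about day 5. Cutting and repairing vessels may explain part of that gap. Still, the fluid matters, since urea rises less with HTK after identical surgery. That advantage rests on the first three days, and it doesn't tell me that HTK beats no flush.

I therefore need an unflushed group with the same incision and repair, plus shams and clamp-only rats. A cold saline group will show whether the switch helps here. I'll match ischemia time and flush pressure, measure urea and creatinine at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5.

I'm ordering HTK today and booking those controls to run with the first diet cohort.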